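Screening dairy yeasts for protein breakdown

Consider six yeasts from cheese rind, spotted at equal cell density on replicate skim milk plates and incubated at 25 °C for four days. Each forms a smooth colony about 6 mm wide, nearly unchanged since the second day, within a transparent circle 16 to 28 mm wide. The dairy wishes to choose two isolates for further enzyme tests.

Only clearing that lies outside a colony can be measured as a halo. A fast spreader such as Aspergillus oryzae can cover that clearing as it forms, which is why its three days at 30 °C are followed by seven at 4 °C, stopping growth while proteolysis continues. These yeasts have stayed compact and their halos are wide, so score the plates immediately. Record colony diameter C and clearing diameter H, and calculate (H − C)/2. Take the two isolates with the widest mean halos forward to supernatant assays.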